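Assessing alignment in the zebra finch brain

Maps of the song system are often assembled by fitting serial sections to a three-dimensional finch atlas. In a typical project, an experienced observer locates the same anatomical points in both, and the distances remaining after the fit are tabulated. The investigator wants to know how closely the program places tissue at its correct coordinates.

These distances include the observer's error, which can be several times the program's. Marking twice cannot expose a consistently wrong choice. Instead, reslice the atlas, distort the slices with saved transforms, and have the observer mark them blind while the program registers them with its usual settings.

For true mapping G, estimated mapping T, atlas point a, true slice position s and mark h, report observer error |G(h) − a|, program error |T(s) − G(s)| and combined error |T(h) − a| separately. Label real-tissue distances as combined, and regard the simulated program error as optimistic.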